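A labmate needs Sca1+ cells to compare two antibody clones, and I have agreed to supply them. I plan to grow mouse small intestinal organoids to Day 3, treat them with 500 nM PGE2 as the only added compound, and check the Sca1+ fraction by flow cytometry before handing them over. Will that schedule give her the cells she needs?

Dosing age would worry me if I were hunting for something that boosts PGE2. Melatonin has that effect as a Day 1 pretreatment and lacks it on Day 3, so a late test can overlook an enhancer. But this job involves only PGE2, which still induces Sca1+ cells on Day 3, albeit less strongly than in younger cultures. There is no enhancement for me to miss.

I will keep the schedule, confirm induction against a vehicle well of the same age, and plate enough organoids to cover both antibodies.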